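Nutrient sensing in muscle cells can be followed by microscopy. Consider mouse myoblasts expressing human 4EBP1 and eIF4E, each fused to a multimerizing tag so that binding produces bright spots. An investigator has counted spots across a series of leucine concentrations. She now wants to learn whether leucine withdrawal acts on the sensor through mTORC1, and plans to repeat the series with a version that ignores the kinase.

The conclusion depends on whether that version is truly unresponsive. Alanines at T37, T46, S65 and T70 seem sufficient, yet this 4A sensor still gains spots when mTORC1 is inhibited, probably through additional, unmapped sites. Used as an always-on control or counter-screen, it could make a real mTORC1 effect look nonspecific.

Instead, substitute alanine for all serines and threonines in 4EBP1. Alanine replacement of the RAIP docking motif also yields constitutive spots, though with less supporting evidence.

Validate the construct before varying leucine. Establish an effective Torin1 treatment with the wild-type sensor, starting at 50 nM for 12 hours. Then determine the percentage of cells with more than ten spots, comparing cells of similar fluorescence. The control must score just as high in vehicle as in Torin1. Because a saturated control can conceal aggregation, also carry the nonbinding Y54A/L59A mutant through the leucine series. Confirm pathway inhibition by blotting endogenous phospho-S6K and phospho-4EBP1.

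This guidance rests on one cytosolic design in human cells, and findings elsewhere are mixed. Test the mutants, including 4A, in the myoblasts themselves.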